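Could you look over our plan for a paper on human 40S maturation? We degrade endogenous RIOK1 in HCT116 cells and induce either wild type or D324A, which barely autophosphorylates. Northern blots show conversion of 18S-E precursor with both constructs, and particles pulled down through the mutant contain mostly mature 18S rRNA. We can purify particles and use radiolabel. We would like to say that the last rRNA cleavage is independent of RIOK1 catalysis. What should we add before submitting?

First find out whether D324A splits ATP once, which autophosphorylation cannot tell you. On matured 40S particles it appears to hold ADP and a phospho-aspartate, so its defect may lie in product release. That assignment rests on cryo-EM density and gives no rate.

1. Run a single-turnover reaction on particles with alpha-labelled ATP. Denature before separating nucleotides so that bound ADP counts, and subtract a control lacking RIOK1. A free-phosphate assay would miss retained products.

2. Deplete RPS26 to collect uncleaved particles, since your pull-downs have mostly reacted already. Test adding RPS26 back.

3. Give each RIOK1 version buffer, 1 mM ATP or 1 mM AMP-PNP for an hour. Shorten the RNAs by oligonucleotide-directed RNase H digestion, resolve them on a denaturing gel, and compare mature/(mature + precursor) with buffer. Stimulation by AMP-PNP suggests that binding suffices, whereas failure could reflect poor mimicry.

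4. Measure retained RIOK1 relative to a core ribosomal protein. Accumulation on mature subunits points to defective release.

Until then, claim only that D324A supports processing and that repeated turnover appears unnecessary.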